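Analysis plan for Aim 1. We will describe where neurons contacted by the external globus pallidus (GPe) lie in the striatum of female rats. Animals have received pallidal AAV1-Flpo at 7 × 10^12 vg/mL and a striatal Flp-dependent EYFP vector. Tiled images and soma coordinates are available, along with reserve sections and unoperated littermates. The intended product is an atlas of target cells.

Atlas construction will depend on a test of transport direction, since EYFP could also mark neurons that took up AAV1 through their axons in GPe. Although that return pathway is enormous, these conditions appear to favor anterograde transsynaptic labeling. Findings elsewhere are inconsistent, so anyone applying this plan should confirm that locally.

The primary outcome will be each animal's matrix fraction, F = matrix/(matrix + striosome). Counts will come from mu-opioid receptor-positive striosomes and equally sized adjoining matrix within the reporter field.

Littermates will provide two references. Anterogradely labeled, VGAT-positive GPe boutons should be concentrated in matrix, whereas somata labeled by pallidal FluoroGold should divide about evenly. An EYFP fraction close to FluoroGold's will suggest retrograde uptake. A marked displacement toward the boutons will support an atlas of putative recipients.

We will report (1 − F for EYFP)/(1 − F for FluoroGold) as a rough upper limit on the retrograde share. This assumes that retrograde AAV1 samples cells as FluoroGold does and that the reporter performs equally across compartments. A constitutive reporter with the same capsid will test access to striosomes.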